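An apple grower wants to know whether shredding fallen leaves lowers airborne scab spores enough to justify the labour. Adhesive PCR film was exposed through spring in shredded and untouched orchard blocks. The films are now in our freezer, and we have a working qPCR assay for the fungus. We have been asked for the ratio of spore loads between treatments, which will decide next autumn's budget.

These spores sit on adhesive, so the ratio depends on how their DNA gets into solution. Write measured copies as C = N × k × r, where N is spores caught, k is target copies per spore and r is the fraction recovered. Then C₁/C₂ = (N₁/N₂) × (r₁/r₂).

This equals the spore ratio only when recoveries match and both samples amplify. Soaking films in acetone or ethanol and extracting the evaporated liquid can push r effectively to zero. Both treatments would look clean, whatever shredding achieved.

Leaving the film in the lysis tube gives roughly the recovery of directly pipetted spores, provided the adhesive withstands beating, as Microseal 'B' does. Loosely fold 3 × 1 cm into a PowerSoil Pro bead tube, add 800 µL of lysis buffer, bead-beat and complete the kit.

Recovery needs confirming for scab, so first compare spores dried on spare film with equal aliquots without film. Then average several pieces per trap, since deposition can be patchy, and calculate the treatment ratio using blocks as replicates.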